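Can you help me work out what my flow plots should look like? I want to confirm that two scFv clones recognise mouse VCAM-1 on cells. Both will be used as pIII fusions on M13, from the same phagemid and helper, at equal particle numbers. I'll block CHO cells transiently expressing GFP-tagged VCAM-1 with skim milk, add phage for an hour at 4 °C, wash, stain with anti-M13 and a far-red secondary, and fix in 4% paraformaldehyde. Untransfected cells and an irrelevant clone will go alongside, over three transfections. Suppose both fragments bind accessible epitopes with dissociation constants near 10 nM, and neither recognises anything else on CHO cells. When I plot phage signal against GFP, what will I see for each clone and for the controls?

Let's put GFP on the horizontal axis and far-red on the vertical. Transient transfection gives us a nonexpressing population and a long spread of green cells. More GFP generally means more surface VCAM-1, with some scatter because part of the protein is still inside the cell.

Could the carrier make two equally good fragments look different? Equal particle numbers don't guarantee equal display, since scFvs differ in folding and proteolysis, and most phagemid particles carry none. With the same vector and helper, we might roughly expect differences of up to a few-fold. That would move one cloud up or down on a log plot, so we shouldn't rank affinities by brightness. To change our yes-or-no answer, though, one clone would have to display almost nothing, and we have no reason to expect that.

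Will we have enough signal? At a typical 10^12 particles per mL, we have about 1.7 nM phage, and only a fraction displays scFv, so we are well below saturation. However, the cells are overexpressing the target, and each bound phage offers thousands of coat proteins for the usual anti-M13 antibodies. Low occupancy should still be readily visible, even with some loss during cold washes. Fixing afterwards holds the complexes in place and preserves enough GFP.

So for both clones we should see GFP-negative cells at baseline and a cloud rising diagonally into the double-positive quadrant, with the greenest cells binding the most phage. The two patterns should be similar, although their heights may differ and the dimmest green cells may merge with background. The irrelevant clone should give a flat band across the GFP range, and untransfected cells should stay in the lower left with all three phages. That pattern would confirm that both clones recognise cell-surface mouse VCAM-1.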